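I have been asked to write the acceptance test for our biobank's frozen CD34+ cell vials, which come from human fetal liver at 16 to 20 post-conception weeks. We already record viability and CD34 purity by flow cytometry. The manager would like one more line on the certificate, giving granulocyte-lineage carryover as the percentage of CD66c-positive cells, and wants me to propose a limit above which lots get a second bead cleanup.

What would a perfectly good lot look like? At this age, liver CD34+ cells express CD66c broadly, much as they do CD33. A limit of a few percent, borrowed from marrow, could fail good vials, and anti-CD66c beads could strip out the cells our users want. Switching to CD33 would solve nothing.

So I first need to see where the signal sits. I will thaw several donors, block Fc receptors and give CD66c and CD33 their own detectors beside CD34, CD38, CD45RA, CD90 and CD49f. Fetal fluorescence-minus-one tubes will fix the cutoffs, with adult blood mononuclear cells serving only to compare brightness. Then I will work out, donor by donor, what share of CD34+CD38−CD45RA−CD90+CD49f+ cells each marker would remove. Anything beyond a trivial share rules out that cleanup.

I know of no reference range, and the evidence is slim, so I will check our clone against another. For now, the certificate should list CD66c percentage and intensity descriptively, and I will assess mature carryover among CD34-negative events.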